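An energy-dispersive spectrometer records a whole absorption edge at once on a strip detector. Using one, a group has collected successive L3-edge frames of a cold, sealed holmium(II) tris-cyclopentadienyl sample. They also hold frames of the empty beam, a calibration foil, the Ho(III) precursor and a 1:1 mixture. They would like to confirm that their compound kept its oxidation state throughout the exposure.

Each pixel measures ln(I₀/I), and the foil maps pixels onto energy. Absorbances add, so a normalized frame is a weighted sum of the spectra of the species present.

Separating those species requires a feature in which they differ. The peak near 8076 eV serves poorly, because Ho(II) holds its extra electron in 5d and peaks only about 0.5 eV lower. The useful difference is a slight bump near 8073 eV, which the precursor loses on reduction.

To expose a bump on a steep slope, compare each point with its neighbors on a uniform grid of spacing h:

D(E) = [μ(E + h) − 2μ(E) + μ(E − h)]/h².

This second derivative cancels any straight slope and turns the bump into a minimum. Because the operation is linear, mixing with Ho(II) weakens that minimum.

Evaluate D with the same mild smoothing throughout, locating the dip from your own precursor. Its absence qualitatively indicates mostly Ho(II), provided the mixture still reveals it at matching noise and resolution. Examine early and late frames separately, since dispersive optics focus the beam and can hasten damage.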